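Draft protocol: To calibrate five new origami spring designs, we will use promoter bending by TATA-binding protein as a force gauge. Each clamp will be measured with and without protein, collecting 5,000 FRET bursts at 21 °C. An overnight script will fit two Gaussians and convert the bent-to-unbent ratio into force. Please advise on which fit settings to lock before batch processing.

Comments: The gauge is being read inside the device that it measures, and the only control omits the protein. Signals that depend on device and protein jointly will slip past that control and be absorbed into whichever states the model offers.

Origami with this protein shows additional density near E = 0.4–0.5, of undetermined origin. Two Gaussians can be distorted by it. Where it joins a small bent peak, strong springs will be rated too weak. Choose the settings as follows.

1. Measure the same labelled promoter without origami, with and without protein, under matched conditions. Take the unbent and bent positions from it.
2. Run a cut-spring clamp beside the five designs.
3. If the middle density occurs on the duplex or tracks spring strength, stop and investigate.
4. If it occurs only on origami, and throughout the series, add a fixed-area middle Gaussian to the protein fits and omit it from the ratio. Fit blanks with one Gaussian.
5. Before locking that area, check the residuals for every design, and confirm that the calibration tolerates plausible changes in it.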